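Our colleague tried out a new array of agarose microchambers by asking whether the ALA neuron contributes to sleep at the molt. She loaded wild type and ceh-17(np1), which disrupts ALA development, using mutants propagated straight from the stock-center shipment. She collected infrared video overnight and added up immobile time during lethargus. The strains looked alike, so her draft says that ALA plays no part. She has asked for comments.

The draft's conclusion does not follow, chiefly because of the strain. That stock harbors the X-linked nonsense allele fln-2(ot611), and its background hides a loss of quiescence. Outcrossed ceh-17 mutants have shorter sleep bouts and longer motion bouts. Filling more chambers with the original stock would leave the bias intact.

She should first check fln-2 by PCR or sequencing in both strains and in her mating males. Next she should backcross to confirmed wild type, verify that np1 remains and ot611 is gone, and load the resulting line on the same array as the stock and control. Crossing removes other variants too, so blaming ot611 specifically would require putting it back alone.

Meanwhile, her videos can show whether prolonged movement is followed by prolonged sleep. She should model sleep bout length using preceding motion length, genotype and their interaction, allowing for repeated observations within worms. This coupling is impaired even in the original stock, and remains so after outcrossing.

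Finally, ceh-17 is also expressed in SIA neurons, so any claim about ALA needs a cell-specific manipulation.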